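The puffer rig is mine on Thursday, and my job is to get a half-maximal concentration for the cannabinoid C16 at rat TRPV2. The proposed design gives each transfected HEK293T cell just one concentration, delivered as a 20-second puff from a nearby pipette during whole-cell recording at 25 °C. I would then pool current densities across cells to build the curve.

My first instinct is to fit the end-of-puff currents, but that would underestimate steady state. In these cells, rat TRPV2 gives small C16 currents unless preheated, and even then they climb for minutes at 25 °C. Pooling cannot repair that.

I'll swap the puffer for heated perfusion. Using one cell per coverslip, I'll ramp once to about 60 °C without agonist, then record at 42 °C, applying C16 until the current flattens. I'll fit baseline-subtracted plateaus and report an apparent half-maximal concentration for those conditions, calling it unresolved if the curve still climbs steeply at 100 µM, the solubility limit.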